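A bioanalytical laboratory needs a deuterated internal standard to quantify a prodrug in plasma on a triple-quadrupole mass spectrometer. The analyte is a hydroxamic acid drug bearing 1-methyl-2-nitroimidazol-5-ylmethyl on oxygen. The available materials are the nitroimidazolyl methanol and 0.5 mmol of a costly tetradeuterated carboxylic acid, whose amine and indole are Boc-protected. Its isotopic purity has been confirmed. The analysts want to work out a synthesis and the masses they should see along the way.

The target links an acyl group, a nitrogen, an oxygen and the mask, so there are two natural ways to assemble it.

The first attaches the mask to hydroxylamine and then acylates the nitrogen. This fixes the connectivity, but all the product must pass through O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, which is unstable. Labeling its coupling partner changes nothing about that. Since the rate and mechanism of decay are unknown, cold or rapid handling cannot be assumed to work.

The second acylates plain hydroxylamine and attaches the mask afterward, so the unstable compound is never needed. Its apparent cost is N-alkylation, but the O-alkyl product forms well when the drug's other nucleophilic nitrogens are protected. The procedure follows from this choice.

1. Stir the acid with 1.5 equivalents of carbonyldiimidazole in dry THF for one hour at room temperature, then with 2 equivalents of hydroxylamine hydrochloride for 18 hours. The mass rises by 15 Da, and the expected yield is 50–65%.
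2. Prepare the chloride from the nitroimidazolyl methanol, with containment suitable for a potent alkylator.
3. Give the hydroxamic acid 20 minutes with 1.0–1.1 equivalents of sodium hydride in dry DMF at −5 °C. Introduce 1.0–1.1 equivalents of chloride and stir for 18 hours while it comes to room temperature. Thermal runaway is possible, so work small and apply no heat. Expect 70–85% and a gain of 139 Da. A gain of 278 Da means dialkylation and calls for less base and chloride.
4. Cleave the Boc groups, 100 Da each, with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour. Reversed-phase HPLC should return 50–60%.
5. Because N- and O-alkyl isomers weigh the same, confirm an oxygen-bound methylene by carbon NMR and loss of the ferric chloride color. Exclude free drug by HPLC.

Multiplying the yields gives roughly 20–30%, or 0.10–0.15 mmol. These figures derive from a single cinnamic substrate, so rehearse with unlabeled acid.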